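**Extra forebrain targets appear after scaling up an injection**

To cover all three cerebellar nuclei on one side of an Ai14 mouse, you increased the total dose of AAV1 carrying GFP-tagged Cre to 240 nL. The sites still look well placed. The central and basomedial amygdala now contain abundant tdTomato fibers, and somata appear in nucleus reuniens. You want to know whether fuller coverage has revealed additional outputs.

**Likely cause:** Parabrachial neurons have taken up virus and labeled their own projections. Fluid probably reaches them through the superior cerebellar peduncle, leaving the sites looking clean. Reporter brightness cannot expose the error, since minimal Cre gives full expression.

**Diagnosis:** Track the peduncle forward and search every ipsilateral parabrachial section, including the external lateral subdivision. Photograph nuclear GFP there, at an injection center, and in ventrolateral thalamus without changing settings. Parabrachial nuclei resembling the center suggest direct uptake, while dim ones fit transsynaptic labeling. Check the vestibular and cochlear nuclei too.

**Remedy:**

1. Drop brains with substantial parabrachial infection or strong labeling of its pathways, which includes abundant amygdala fibers.
2. Reduce the volume and place the tip dorsally, accepting that some true outputs may be missed.
3. Log trace infection in the brains you keep, and see whether the extra targets rise and fall with it.
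4. Mark those targets as unresolved pending independent confirmation.

**Limits:** Support for this explanation is qualitative, and no volume is known to be safe, so inspect low-dose brains as well.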